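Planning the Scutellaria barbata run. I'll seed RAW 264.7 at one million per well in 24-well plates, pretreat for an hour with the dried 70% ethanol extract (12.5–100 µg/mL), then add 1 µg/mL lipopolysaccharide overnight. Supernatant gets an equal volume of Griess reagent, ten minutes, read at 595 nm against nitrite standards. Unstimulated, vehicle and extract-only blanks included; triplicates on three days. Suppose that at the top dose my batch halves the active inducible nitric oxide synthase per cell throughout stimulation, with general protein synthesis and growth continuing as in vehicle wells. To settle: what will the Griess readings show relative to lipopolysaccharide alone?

Let's follow one macrophage through the night. It sits in a crowded well, meets the extract, and an hour later senses lipopolysaccharide. It needs a few hours to build nitric oxide synthase, then releases nitric oxide, part of which accumulates as nitrite. Our morning sample adds up all that output. Since the cell has half the active enzyme throughout, it should contribute about half as much in each productive hour.

Could it be dying instead? That would lower nitrite too, but we would need to lose a substantial share of the cells to distort a twofold effect. We have stipulated that growth and protein synthesis match the vehicle wells, so extract toxicity doesn't explain the fall here.

Could it run short of arginine, letting the slower cells catch up? A million cells is a dense culture, and the medium may be yellowing by morning. But assuming 0.5 to 1 mL of DMEM, we start with about 400 µM arginine and make, roughly, tens of micromolar nitrite plus some nitrate. Even allowing for arginase and growth, one night is unlikely to exhaust the supply, so any narrowing of the gap should be modest.

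Once we remove the supernatant, the cell's part is over and the nitrite is stable. The azo dye peaks near 540 nm, so could reading at 595 nm mislead us? We lose sensitivity, but standards and samples lose it equally, and this much nitrite should still be easy to measure. Our extract-only blanks cover the extract's own colour.

So we expect the top dose to give roughly half the nitrite of lipopolysaccharide alone after background subtraction, assuming the vehicle itself is inert. If the stimulated control gave 40 µM, we would see about 20 µM. Raw absorbance will fall by slightly less than half because it includes the blank, unstimulated wells will stay near baseline, and lower doses will probably lie between half and full output.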